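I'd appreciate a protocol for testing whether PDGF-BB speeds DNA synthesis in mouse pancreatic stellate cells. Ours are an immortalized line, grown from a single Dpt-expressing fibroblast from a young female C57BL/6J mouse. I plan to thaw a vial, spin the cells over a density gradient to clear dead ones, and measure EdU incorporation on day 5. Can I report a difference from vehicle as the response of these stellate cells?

The usual approach is to plate the recovered cells, treat them and compare the EdU-positive fractions, and that is right for your experiment.

Gradient preparations give trouble when the starting material is digested mouse pancreas. The organ is covered in mesothelium, and primary cultures from young females contain those cells alongside the fibroblasts. They may share the stellate cells' density, or a few may be carried over and multiply. Either route needs mesothelial cells in the starting material. Your line descends from one fibroblast, and your gradient only separates its living descendants from dead ones.

1. Thaw the vial quickly at 37°C, dilute it in warm growth medium, pellet the cells and resuspend them.
2. Run your normal gradient, collect the viable band and wash away the gradient medium.
3. Count the cells and seed equal numbers in an imaging plate, sparsely enough that they will still be subconfluent on day 5. Allow three wells per condition and one for a no-EdU background.
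4. On day 3, change to low-serum medium to reduce baseline proliferation.
5. On day 4, add PDGF-BB at 20 ng/mL or vehicle. Give another set of wells complete growth medium as the positive control.
6. On day 5, add 10 µM EdU for the last 2 hours of the 24-hour treatment.
7. Fix and permeabilize the cells, run the detection reaction according to your kit, and counterstain the nuclei.
8. Image all wells with the same settings, set the threshold from the no-EdU well, and divide positive nuclei by total nuclei.
9. Repeat with three independent thaws, averaging the replicate wells within each.

Compare PDGF-BB with vehicle, paired by thaw, and report the difference as the response of your stellate cell line.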